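A freshly cut slice of a mature brain organoid settles onto coated glass and sends out processes. Leave it floating for a few days first, and it may never attach. One untested explanation is that the wound heals into a less adhesive surface.

Yeast awaiting a shift to near-zero growth can also change. Extra days in slow continuous culture can lower its later survival and yield, for unknown reasons, although it appears to be at steady state. In both systems, the preparatory stage helps to set the outcome.

**Exercise**

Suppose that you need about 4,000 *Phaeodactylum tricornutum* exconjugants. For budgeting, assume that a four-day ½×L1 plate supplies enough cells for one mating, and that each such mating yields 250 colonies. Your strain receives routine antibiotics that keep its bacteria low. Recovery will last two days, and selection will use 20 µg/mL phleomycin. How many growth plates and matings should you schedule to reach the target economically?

**Solution**

The calculation invites you to treat performance per cell as a constant, however the cells were prepared. Yet earlier conditions leave lasting states in living material. The growth plate occupies the same position as the slice's floating dish or the yeast's holding vessel, and mating is the later test. Simply dividing gives sixteen plates and sixteen matings, which builds in the cost of a poor preparation.

Unlike the slices and yeast, these cells need a different medium rather than a shorter wait. Growing *Phaeodactylum* on ½×L1 with 5% LB approximately doubles the harvest and doubles the exconjugants from equal cell numbers, even with a low bacterial load. Expect each plate to supply two matings of around 500 colonies, so schedule four growth plates and eight matings, plus a margin. Add 50 mL LB per litre of agar, grow for four days at 18°C under lights, and check for bacterial overgrowth before harvesting.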